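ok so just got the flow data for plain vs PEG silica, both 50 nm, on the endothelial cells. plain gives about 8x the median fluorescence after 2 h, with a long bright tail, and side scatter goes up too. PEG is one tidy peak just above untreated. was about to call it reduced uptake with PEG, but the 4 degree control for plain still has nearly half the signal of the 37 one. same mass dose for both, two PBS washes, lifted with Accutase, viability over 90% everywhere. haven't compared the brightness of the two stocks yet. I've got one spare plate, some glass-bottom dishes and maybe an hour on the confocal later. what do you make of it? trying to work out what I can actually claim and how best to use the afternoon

My bet is that plain silica is aggregating and sticking to the cells, with real uptake on top. The cold signal points to surface binding, and the tail and side scatter fit clumps. For now, you can claim lower cell-associated fluorescence with PEG.

I'd spend the afternoon this way:

1. Compare stock brightness at equal mass in a fluorimeter or plate reader, since dimmer PEG particles could explain much of the eightfold gap. Check both in medium for clumps too, but let the cell images decide, since plain silica that looks dispersed can still clump on cells, especially without serum.
2. Repeat the two-hour exposure on the spare plate, keeping untreated wells. If you dosed serum-free, add wells with 10% serum for both particles, as adsorbed protein may reduce sticking. Wash four times, lift, and run some by flow. A lower plain signal from extra washing alone suggests loosely bound material.
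3. Stain the remaining cells on ice with wheat germ agglutinin (5 µg/mL, ten minutes), rinse, and settle them in the glass-bottom dishes. If the dishes already have cells, dose and stain those directly.
4. Take z-stacks of about 20 cells per particle type at identical settings. A bright rim or attached clumps means binding, while spots within the outline mean uptake.

If your label is green, adding about 0.1% trypan blue just before flow gives a quicker check by quenching external signal.

You can claim reduced uptake if internal signal remains lower with PEG after brightness correction and independent repeats. Subtracting the 4 °C value is only a rough guide, because cold also changes binding.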